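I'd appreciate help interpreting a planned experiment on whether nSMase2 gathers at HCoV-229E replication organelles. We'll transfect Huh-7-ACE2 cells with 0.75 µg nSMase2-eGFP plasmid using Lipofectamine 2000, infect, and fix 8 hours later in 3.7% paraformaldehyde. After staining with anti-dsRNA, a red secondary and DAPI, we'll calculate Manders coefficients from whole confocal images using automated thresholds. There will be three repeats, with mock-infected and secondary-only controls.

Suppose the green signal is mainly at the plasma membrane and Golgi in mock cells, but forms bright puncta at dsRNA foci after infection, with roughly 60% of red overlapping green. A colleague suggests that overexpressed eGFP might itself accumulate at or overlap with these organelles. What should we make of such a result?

Your colleague's suggestion turns on what eGFP does by itself. Free eGFP spreads through the cytoplasm and nucleus and has no targeting signal for replication membranes. That diffuse signal could overlap dsRNA and even give a respectable Manders coefficient, but it would not be brighter at the foci than beside them. To explain your images, the tag would have to pull a membrane-anchored protein into new puncta only after infection. Its weak dimerisation is very unlikely to do that, especially as the same fusion shows the expected plasma membrane and Golgi distribution in mock cells.

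Chance overlap also deserves a thought, because coronaviruses can fragment the Golgi and replication organelles crowd the same perinuclear region. This could contribute some of the 60%, but scattered fragments would mostly lie beside or between dsRNA foci. Bright puncta repeatedly centred on them are hard to explain that way, and line profiles through your existing images would show the difference.

The number itself depends on which cells are in the field. Infected but untransfected cells contribute red signal with no green partner, so whole-image analysis will tend to understate overlap in expressing cells. Scoring transfected, infected cells individually would give a more meaningful figure, but this dilution cannot create the redistribution.

I would read the result as good evidence that infection recruits nSMase2-eGFP to sites of viral replication, with the nSMase2 portion responsible. An eGFP-only well is an easy way to show your colleague, and I would expect it to stay diffuse, but the interpretation need not wait for it. Lead with the change in localisation and use the 60% as support. The claim applies to the expressed protein at confocal resolution, while whether the virus needs the enzyme there is a separate question.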